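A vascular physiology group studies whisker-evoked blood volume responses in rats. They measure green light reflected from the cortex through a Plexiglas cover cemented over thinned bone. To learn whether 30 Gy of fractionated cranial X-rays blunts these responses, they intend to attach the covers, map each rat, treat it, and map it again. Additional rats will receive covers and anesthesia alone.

Question 1: What besides vascular injury could flatten the maps?

Answer: X-rays may degrade the cemented cover, blurring responses. Evidence is limited and comes from mice, so check vessel sharpness in these rats.

Question 2: Why do the planned controls miss this?

Answer: Baseline and sham maps are all taken through unexposed covers, so optical damage coincides exactly with treatment.

Question 3: How should the experiment run?

Answer: Complete irradiation before attaching any covers. Abandon pretreatment mapping, and compare against randomized, age-matched unirradiated rats that undergo surgery and imaging on the same schedule.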